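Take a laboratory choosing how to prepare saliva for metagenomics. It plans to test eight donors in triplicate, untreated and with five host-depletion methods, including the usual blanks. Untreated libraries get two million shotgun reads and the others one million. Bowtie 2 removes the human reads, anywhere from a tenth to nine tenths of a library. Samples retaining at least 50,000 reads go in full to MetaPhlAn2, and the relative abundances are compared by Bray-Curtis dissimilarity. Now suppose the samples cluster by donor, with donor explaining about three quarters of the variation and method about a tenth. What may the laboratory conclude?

I'll follow the microbial DNA from the saliva onwards. It starts inside intact cells, inside damaged ones or free in solution. Depending on the depletion method, free DNA may be digested, fragile bacteria lysed or clumps removed along with human cells. These losses could change the profile, but they are what the comparison with untreated saliva measures. Only biases shared by every arm, such as incomplete extraction of tough cells, remain invisible.

After sequencing, the human reads leave, and I wonder whether the unequal remainders could distort the comparison. An untreated library that is nine tenths human retains about 200,000 reads, while a well-depleted one retains about 900,000. Doubling the untreated sequencing has narrowed that gap, although depth still tracks method.

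MetaPhlAn2 then leaves most reads behind because it uses only marker genes. As a rough estimate, I expect thousands to tens of thousands of informative reads in most samples, and fewer near the cutoff. Shallow samples will lose rare species. However, Bray-Curtis on relative abundances is driven by abundant taxa, which should be measured adequately. To overturn the ranking, depth would have to shift profiles about as much as changing the donor does, and losing a few percent of total abundance cannot do that. It would more likely add slightly to the method or residual term. Subsampling to a common depth would show how much, but I would not expect a different conclusion.

The laboratory may conclude that donor differences dominate these profiles and largely survive host depletion, with method having a smaller effect. A tenth of the variation still leaves room for one method to be appreciably biased, and says little about rare taxa. I would choose the method that removes the most human DNA while staying closest to each donor's untreated profile, relative to the scatter among triplicates, and use it throughout.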